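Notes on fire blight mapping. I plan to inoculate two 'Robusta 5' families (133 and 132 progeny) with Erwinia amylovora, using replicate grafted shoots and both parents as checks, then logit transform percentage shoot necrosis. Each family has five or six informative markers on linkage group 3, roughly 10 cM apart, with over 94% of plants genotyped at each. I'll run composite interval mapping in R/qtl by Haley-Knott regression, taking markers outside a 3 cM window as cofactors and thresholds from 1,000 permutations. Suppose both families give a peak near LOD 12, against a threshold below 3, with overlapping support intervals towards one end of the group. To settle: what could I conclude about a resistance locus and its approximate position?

If this result later proved misleading, I would look first at the cofactors, since neither the parental checks nor the permutation threshold tests the accuracy of a peak's position. Your 3 cM window is narrower than the marker spacing, so markers closely linked to the locus can stay in the model while you test nearby positions. They absorb part of its effect, and the profile can jump where a cofactor drops out. That can pull the peak towards a marker and make the support interval too narrow. The likely displacement is roughly a few centimorgans to one marker interval, which matters for fine mapping but would hardly move the locus to another part of the group. It is also no plausible explanation for LOD 12 in two separate families. Simple interval mapping on the same data will show how much of the shape depends on the cofactors.

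The other weak point is the end of the map. If the peak sits at your last marker, the locus could lie beyond it, and both families would share that blind spot. A few miscalled genotypes there could also shift the peak. This would leave the outer boundary uncertain, but the linkage would stand, and a more distal marker, if available, would help close the interval.

You could conclude that a major fire blight resistance locus lies towards that end of linkage group 3, inherited from 'Robusta 5' provided its alleles are the ones tracking low necrosis. LOD 12 with about 130 progeny corresponds to roughly a third of the variance left after the cofactors. The overlapping intervals are consistent with the same locus acting in both families. I would report its position by the nearest shared markers, to a region of roughly 10 to 20 cM, for the strain tested, without claiming that it is a single gene.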